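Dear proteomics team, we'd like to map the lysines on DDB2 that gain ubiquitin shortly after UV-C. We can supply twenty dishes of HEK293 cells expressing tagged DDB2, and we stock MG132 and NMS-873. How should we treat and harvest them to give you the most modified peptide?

Your sites are filled in a brief surge, using a modifier reclaimed from other proteins. Stopping turnover early can keep that modifier on its previous carriers, so the surge falls flat.

For you, that could mean abundant DDB2 but few diglycine-marked peptides, and real sites missing from the map.

Pretreatment with either the p97 inhibitor or MG132 can strongly reduce UV-induced DDB2 ubiquitylation, probably by lowering free ubiquitin. Experience varies among labs, so please run a pilot blot before committing twenty dishes.

Use drug-free cells as the default, giving 30 J/m² and harvesting at and around 15 minutes, with denaturing lysis and nuclease digestion. Alongside, try inhibitor an hour before UV and, as an untested alternative, just after it. Pair every treatment with unirradiated cells, and compare ubiquitin per recovered DDB2. Scale up without inhibitor unless one of those schedules clearly does better than vehicle.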